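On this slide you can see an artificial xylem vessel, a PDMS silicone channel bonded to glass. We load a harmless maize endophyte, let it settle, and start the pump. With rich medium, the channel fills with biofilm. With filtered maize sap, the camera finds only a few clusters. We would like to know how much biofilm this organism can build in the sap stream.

Most people would first load more cells or run the pump longer, reasoning that sap is poor food. That assumes growth is the only limit. But a real vessel has a cellulose-rich wall, and cells in sap may simply fail to hold on to our bare channel.

So change the wall first. Take carboxymethyl cellulose coupled to dopamine, which anchors it, and dissolve it in water at 20 mg/mL. Add 20 µL of 1 M NaOH per mL, fill the channel, leave it overnight at 37°C, and flush three times. Verify the layer with Calcofluor White in a spare device.

Now run coated and bare channels with each medium at the same slow flow, since stagnant sap and fast flow can both reduce biofilm. Track growth separately. Stain with crystal violet and divide stained area by total area, including sterile channels because the coating may retain dye.

You might see several times more coverage. The evidence is narrow, however, so rely on your paired channels. Any gain could also come from wettability or dopamine rather than cellulose itself.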